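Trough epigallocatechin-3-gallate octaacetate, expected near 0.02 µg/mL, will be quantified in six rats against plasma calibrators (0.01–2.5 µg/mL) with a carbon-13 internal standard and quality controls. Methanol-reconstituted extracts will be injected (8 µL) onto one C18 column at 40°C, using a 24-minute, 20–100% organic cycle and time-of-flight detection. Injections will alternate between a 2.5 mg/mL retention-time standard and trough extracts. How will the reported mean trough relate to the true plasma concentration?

The reported mean will very probably be too high, possibly by severalfold or more, and should not be accepted from this injection sequence.

The cause is carryover. The 2.5 mg/mL retention-time standard is a thousand times the top calibrator and about 125,000 times the expected trough. Each injection loads 20 µg, whereas a trough extract delivers roughly 0.16 ng if it is reconstituted to the original plasma volume. Carryover of just 0.01% would add about 0.25 µg/mL, over ten times the expected value. Keeping the error below 20% would require carryover under roughly two parts per million. That is unrealistic to assume for a hydrophobic compound, even with a gradient reaching 100% organic, because residue also lodges in the needle, seat and valve.

Carried-over drug has the same mass and retention time as drug from the rat, so time-of-flight detection cannot distinguish them. The carbon-13 standard will not correct it, since only the unlabeled signal rises. Every trough follows a concentrated injection, so the six results could agree well and still be wrong, while QCs placed elsewhere could pass.

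We will remove the concentrated standard from the sequence and take retention time from the internal standard or a mid-range calibrator. Troughs will be run after blanks showing less than 20% of the lowest calibrator's response. Any already measured in the alternating order will be rerun from fresh aliquots on a cleaned system.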